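When you inhibit autophagy in chemotherapy-induced senescent cells, you might expect a short bafilomycin A1 pulse to wear off quickly and read later loss of SA-β-gal staining as loss of senescent cells. But a 24-hour pulse of 10 nM bafilomycin leaves staining almost completely absent a week after washout, while the cells remain enlarged.

Compared with unpulsed senescent cultures, pulsed cultures also have a larger polyploid fraction, contain more p21, phospho-p53 and phospho-S6, and secrete more IL-8 and VEGF per cell. They still regrow, after a delay, and can form tumors in immunodeficient mice. A bright LysoTracker signal does not mean the stain has recovered: a week after washout, mean fluorescence is about three times higher.

One plausible guess is that bafilomycin lastingly disrupts lysosomal β-galactosidase, although it could instead partly release cells from senescence while they stay large and polyploid. Either way, do not rely on the stain alone.

1. Measure DNA content by propidium iodide flow cytometry in pulsed and unpulsed cultures. It still detects the polyploid population when staining vanishes. Whether it identifies senescence more accurately isn't established, because some polyploid cells divide and losing diploid cells also raises the polyploid fraction.
2. Check whether arrested cells persist. Stain both cultures for SA-β-gal at washout and seven days later, alongside cell counts and EdU labeling.
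3. If large, EdU-negative cells persist without staining, first try scoring individual cells as enlarged, p21-positive and EdU-negative, with thresholds set from untreated cells. The accuracy of this combined score isn't established.
4. For corroboration, start with IL-8 and VEGF ELISAs normalized to cell number, and measure LDH release alongside. The readout is working if unpulsed senescent cultures secrete more than untreated cells. Bafilomycin also increases cell death, so when LDH rises too, the cytokines cannot cleanly separate senescence from injury. Delayed regrowth of small cells can also raise average secretion.

The staining loss holds for cytochemical staining at pH 6.0 in HCT116 colon cancer cells made senescent by three cycles of 100 nM doxorubicin. Whether it extends to other cells, inducers, bafilomycin doses, chloroquine, hydroxychloroquine or fluorescent substrates isn't established, so run the check there too. In subconfluent cultures without lysosomal inhibitors, SA-β-gal remains a reasonable marker alongside evidence of arrest.

Let the check decide. If large, EdU-negative cells still stain, keep SA-β-gal in your definition. If they disappear or take up EdU, investigate real death or escape, remembering that polyploid cells can replicate DNA without dividing. If they persist but lose staining while their unpulsed counterparts keep it, drop SA-β-gal as a requirement for that experiment.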